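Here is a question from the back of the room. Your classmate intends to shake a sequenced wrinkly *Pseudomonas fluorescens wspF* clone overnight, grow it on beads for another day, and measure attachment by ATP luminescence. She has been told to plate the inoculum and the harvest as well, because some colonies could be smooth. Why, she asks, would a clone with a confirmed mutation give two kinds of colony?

Such a culture can give about one smooth colony in three. That's a bench estimate from one clone, with no measurement of how pure it was at the outset, and the cause is unsettled.

Remember that losing WspF raises cyclic di-GMP, which drives cellulose production and wrinkles the colony. Perhaps suppressor mutants undo that and spread during the overnight. Or perhaps smooth cells are already in the stock, and plates exaggerate their share because a whole wrinkly clump grows into one colony. Plating detects the mixture either way.

Won't the bead select for the sticky type? You can't rely on that. In mixed populations of this species under daily bead transfer, smooth genotypes dominate and *wspF* dwindles to a small minority. And a luminometer adds up everybody's ATP.

So she should sonicate, dilute and plate a sample of each overnight. At harvest, she should vortex a companion bead in buffered saline for 2 minutes and plate dilutions on half-strength T-soy agar. She then reports wrinkly and total colony-forming units at both stages, and labels the luminescence as ATP from the whole attached population.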